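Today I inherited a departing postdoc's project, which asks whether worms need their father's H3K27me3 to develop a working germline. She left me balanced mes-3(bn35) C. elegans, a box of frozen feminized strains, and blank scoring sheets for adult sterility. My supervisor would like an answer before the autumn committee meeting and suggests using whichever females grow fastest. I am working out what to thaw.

Choosing by growth rate could erase the effect, since the mothers reportedly must combine mes-3/+ with homozygous fem-2(ts). I'll thaw fem-2(b245ts) and build the balanced double mutant. Grandmothers go to 24 °C as L4s, their feminized heterozygous daughters meet homozygous or control heterozygous males, and the broods develop entirely at 15 °C. Most offspring of unmarked sperm should be sterile, including those with a good mes-3 copy. Fertility with other females would therefore make me examine background and temperature before crediting zygotic compensation. That requirement is sparsely documented, so any alternative gets tested beside this cross.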